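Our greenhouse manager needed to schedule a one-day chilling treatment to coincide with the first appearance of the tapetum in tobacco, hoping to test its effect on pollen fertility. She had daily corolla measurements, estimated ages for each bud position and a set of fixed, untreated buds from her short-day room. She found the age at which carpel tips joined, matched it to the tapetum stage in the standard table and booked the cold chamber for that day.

Section the untreated buds and score anthers and carpels separately in each before settling the date. Give the inner and outer tapetum their own scores, and check that apparently joined tips have lost their distinct epidermises. Plot all three features against the estimated ages, retaining any bud whose organs disagree about its stage. Center the chilling on the age at which the inner tapetum appears.

The present booking is likely to be about two days late. Carpels finish closing well after the inner tapetum forms, at roughly the time the outer tapetum appears. A one-day treatment could thus miss its target entirely, and any loss of fertility would be attributed to the wrong event.

The size of this gap is only loosely known and may change with cultivar or lighting, so her own plot should set the schedule. Estimated ages can also be off by about a day, as long as the treatment itself. She should therefore fix matching buds when chilling begins and confirm their anatomy and pistil lengths in sections.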